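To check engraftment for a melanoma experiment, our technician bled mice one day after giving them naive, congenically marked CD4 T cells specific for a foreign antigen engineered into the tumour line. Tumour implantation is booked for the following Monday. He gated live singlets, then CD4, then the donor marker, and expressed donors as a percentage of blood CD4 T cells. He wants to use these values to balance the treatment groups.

Rejecting these percentages as undercounts would be a mistake. That concern applies when activated donors spend days with persistent antigen, as in a tumour, where a granzyme-rich CD4-negative subset can emerge and escape the gate. These mice have no tumours yet, so the donors are still naive and have not met their antigen. CD4 remains a sound marker for them.

His analysis can go ahead. He should check the donor boundary against blood from an uninjected mouse, flag failed injections and allocate animals so that the groups have similar donor frequencies.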